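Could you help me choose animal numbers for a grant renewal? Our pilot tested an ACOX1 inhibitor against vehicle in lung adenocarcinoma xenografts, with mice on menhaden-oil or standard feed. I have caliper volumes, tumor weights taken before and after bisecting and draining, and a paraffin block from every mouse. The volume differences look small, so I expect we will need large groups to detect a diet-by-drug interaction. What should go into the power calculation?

A tumor's volume includes fluid, dead tissue and stroma as well as living cancer. With fish-oil feeding, ACOX1 inhibition can deplete the cancer cells while volume barely moves, so you could be powering for the wrong effect. Re-estimate it from your blocks first.

Cut at least three evenly spaced levels per tumor. Stain for pan-keratin, vimentin and nuclei, and locate necrosis on adjacent H&E. Most importantly, scan entire sections, torn ones included, because choosing well-preserved fields discards the response. Working blind with fixed thresholds, score keratin-positive cells with intact nuclei outside necrosis, omitting skin.

Divide their area by total tissue area, which includes necrosis and stroma but excludes tears and cavities. Multiply by drained weight to obtain each mouse's viable burden.

Use the within-group standard deviation of log burden in your calculation. The interaction is the drug-minus-vehicle difference in mean log burden on menhaden oil, minus that on standard feed. Pilot estimates are noisy and the size of the caliper bias is unsettled, so also budget for a smaller effect. Name viable burden as the renewal's primary endpoint.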